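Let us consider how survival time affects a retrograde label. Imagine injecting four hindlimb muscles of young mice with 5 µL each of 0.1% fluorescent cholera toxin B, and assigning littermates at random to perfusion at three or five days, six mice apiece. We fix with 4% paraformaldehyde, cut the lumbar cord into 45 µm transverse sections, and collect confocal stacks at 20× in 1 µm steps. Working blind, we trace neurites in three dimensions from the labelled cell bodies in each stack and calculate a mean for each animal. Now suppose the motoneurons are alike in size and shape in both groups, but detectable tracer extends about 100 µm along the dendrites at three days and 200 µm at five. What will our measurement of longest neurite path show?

We should first ask whether a 45 µm section can contain such long paths. Dendrites running along the cord are soon cut, especially in cells near a section face, and randomisation gives both groups similar numbers of such cells. To erase the difference, however, nearly every dendrite would have to leave the section within 100 µm. Motoneurons have many branching dendrites, some lying close to the transverse plane, and our longest-path measure selects these. Cutting therefore trims the five-day values more, but preserves the order. We will measure longer paths at five days, probably by somewhat less than twofold, reflecting further tracer filling of equally sized neurons.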